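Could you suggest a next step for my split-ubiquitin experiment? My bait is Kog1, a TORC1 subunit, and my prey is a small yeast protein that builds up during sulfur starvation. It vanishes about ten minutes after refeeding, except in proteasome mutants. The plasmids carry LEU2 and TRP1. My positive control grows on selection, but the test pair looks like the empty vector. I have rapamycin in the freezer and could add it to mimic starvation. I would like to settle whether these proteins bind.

Put MG-132 in the agar first. Your plates feed the cells, so the proteasome is probably removing the prey before it can report binding. Rapamycin is a poor remedy because you need colonies: a stabilizing dose arrests growth, while a tolerable one may leave degradation running. It also disturbs your bait complex.

1. Autoclave synthetic dextrose agars lacking Leu/Trp, Leu/Trp/His and Leu/Trp/Ade, and cool them to 55°C.
2. To each liter, add 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS. This gives 75 µM drug, 0.5% DMSO and 0.003% SDS. The detergent lets the drug enter your usual strain.
3. Pour a second set with DMSO and SDS alone.
4. Spot tenfold dilutions of your pair and both controls, starting at OD600 1, and incubate for three days at 30°C.

Look for growth beyond the negative control on selection, with equal growth on −Leu/−Trp. This recipe has had little testing, so blot for prey accumulation before believing a negative. Follow a positive with an in vitro binding assay.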